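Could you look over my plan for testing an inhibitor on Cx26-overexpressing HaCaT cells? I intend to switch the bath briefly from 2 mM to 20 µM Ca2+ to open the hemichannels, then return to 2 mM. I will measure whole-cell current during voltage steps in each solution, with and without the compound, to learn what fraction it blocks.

Go ahead with 20 µM. That level causes trouble in these cells when you integrate a Ca2+ indicator's signal after add-back, because it eliminates the delayed wave on which the area depends. You are measuring current directly at a controlled voltage, so you need no wave, and briefly lowering Ca2+ is the right way to open the channels. Keep the exposures short, apply identical voltage steps with vehicle and inhibitor, and use a validated hemichannel blocker to identify the hemichannel current. Report the fraction of that current that your compound removes.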